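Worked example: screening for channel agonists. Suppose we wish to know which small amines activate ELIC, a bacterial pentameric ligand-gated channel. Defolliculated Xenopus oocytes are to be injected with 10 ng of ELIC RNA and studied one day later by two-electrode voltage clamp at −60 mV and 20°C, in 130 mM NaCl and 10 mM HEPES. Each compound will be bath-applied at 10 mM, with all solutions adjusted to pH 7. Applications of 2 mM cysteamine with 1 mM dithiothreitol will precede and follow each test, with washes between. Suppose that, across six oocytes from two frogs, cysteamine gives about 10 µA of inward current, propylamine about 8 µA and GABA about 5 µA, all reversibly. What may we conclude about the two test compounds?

Let us follow the oocyte through the recording. It first sits in saline without divalent cations, which can open endogenous hemichannels and make it leaky. That would give a standing or drifting current, however, whereas we see responses that arrive with each compound and wash away.

Next it meets 10 mM amine. Could neutral propylamine enter, alkalinise the cytoplasm and provoke an endogenous current? With a pKa near 10.6, only about 2.5 µM is uncharged at pH 7, so entry should be modest, and an 8 µA artefact is unlikely. GABA is zwitterionic, and defolliculated oocytes have no appreciable GABA response of their own. Uninjected oocytes would readily confirm both points.

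Meanwhile, ELIC opens, desensitises and recovers during the wash. The cysteamine responses on either side show that it remains functional, and dithiothreitol keeps that reference agonist reduced.

We may conclude that propylamine and GABA both activate ELIC, giving about 80% and 50% of the reference cysteamine current at 10 mM under these conditions. One concentration cannot separate potency from efficacy, so we would need concentration–response curves before assigning EC50 values or calling either a partial agonist.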